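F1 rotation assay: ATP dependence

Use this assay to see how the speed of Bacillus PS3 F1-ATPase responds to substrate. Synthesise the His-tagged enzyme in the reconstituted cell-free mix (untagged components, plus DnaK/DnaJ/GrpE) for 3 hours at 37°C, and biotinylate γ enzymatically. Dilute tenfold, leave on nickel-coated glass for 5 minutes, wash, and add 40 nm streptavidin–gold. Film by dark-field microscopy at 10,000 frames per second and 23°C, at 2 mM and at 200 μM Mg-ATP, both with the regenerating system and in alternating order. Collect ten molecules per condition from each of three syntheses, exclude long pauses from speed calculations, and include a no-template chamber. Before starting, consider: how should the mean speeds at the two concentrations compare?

I need to know where these concentrations sit on the saturation curve. Each 120° step involves waiting for ATP, followed by catalytic events that do not depend on its concentration. For PS3 F1 at 23°C, those events take roughly 2 to 2.5 ms, and ATP binds at roughly 2 to 3 × 10⁷ per molar per second. The binding wait is therefore about 0.2 ms at 200 μM and 0.02 ms at 2 mM. That corresponds to a Km of roughly 15 to 20 μM, so both conditions are near saturation.

Could the probe be setting the speed and hiding a larger difference? A large bead would, but 40 nm gold has so little drag that stepping takes only a small fraction of the cycle. The camera also gives about 70 frames per turn, which is ample for mean speed.

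I also wonder about Mg-ADP inhibition, which could make average speeds reflect time spent stalled. The regenerating system keeps free ADP low, and the characteristic long pauses are excluded, so with the same pause threshold at both concentrations I expect little distortion.

Finally, the cell-free mix brings its own nucleotides and chaperones. To matter, leftover ATP would have to add substantially to 200 μM. Tenfold dilution followed by washing should leave far less than that, and the untagged proteins should mostly wash away too.

I expect nearly the same mean speed at both concentrations, with 200 μM slower by roughly 5 to 10%. As rough estimates, that means 130 to 160 revolutions per second at 2 mM and 120 to 150 at 200 μM. Variation between molecules may obscure so small a gap, and similar means would be the normal result for a nearly saturated enzyme. To see a strong substrate dependence, I would add points near 20 μM and 2 μM.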